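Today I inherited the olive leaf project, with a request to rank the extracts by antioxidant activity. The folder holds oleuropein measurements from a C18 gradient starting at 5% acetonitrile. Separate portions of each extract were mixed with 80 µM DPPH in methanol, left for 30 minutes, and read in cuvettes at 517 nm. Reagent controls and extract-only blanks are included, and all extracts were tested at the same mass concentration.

Does that gradient matter to my ranking? It would if the DPPH had been injected, because water-rich reversed-phase runs consume the radical and can demand millimolar concentrations. But these reactions were read in cuvettes, and the column saw only leaf extract. There was no separation in which to lose radical, so 80 µM is fine.

I will subtract each extract's blank, calculate 100 × (control absorbance − corrected sample absorbance)/control absorbance, and rank the extracts on that. The oleuropein values can go in the next column of the table.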